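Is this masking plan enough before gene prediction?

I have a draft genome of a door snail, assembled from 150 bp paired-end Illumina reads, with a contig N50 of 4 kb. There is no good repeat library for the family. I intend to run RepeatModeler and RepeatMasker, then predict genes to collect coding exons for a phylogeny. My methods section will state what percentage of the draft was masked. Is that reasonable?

Build the custom library as you planned, since public families alone would miss many of this snail's transposable elements. Enable LTR discovery in RepeatModeler, add whatever curated Dfam families exist for the clade, and run RepeatMasker with `-xsmall`. Take the resulting softmasked file into gene prediction.

This workflow can fall badly short on large long-read assemblies, which preserve long satellite arrays that both programs may overlook. Those call for a separate Tandem Repeats Finder pass after hardmasking interspersed repeats. Your draft, however, consists of small contigs made from 150 bp reads. Long arrays will have collapsed or dropped out during assembly, so those great stretches of sequence are not in your file to be missed. The usual workflow suits your purpose.

Calculate the percentage as masked bases divided by assembly length, times 100, and name the library and software versions. Keep your proposed wording, because the figure describes the draft, and the animal's full genome may be more repetitive. Then go on to collect your exons.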